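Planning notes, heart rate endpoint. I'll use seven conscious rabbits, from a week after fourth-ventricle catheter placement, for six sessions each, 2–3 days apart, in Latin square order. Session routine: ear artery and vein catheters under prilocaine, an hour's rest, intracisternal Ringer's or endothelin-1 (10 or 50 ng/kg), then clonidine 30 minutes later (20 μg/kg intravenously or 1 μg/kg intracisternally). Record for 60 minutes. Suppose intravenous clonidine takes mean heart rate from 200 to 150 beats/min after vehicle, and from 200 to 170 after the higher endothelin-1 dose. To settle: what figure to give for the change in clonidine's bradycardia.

Clonidine lowers heart rate by 50 beats/min after vehicle (200 to 150) and by 30 beats/min after endothelin-1 at 50 ng/kg (200 to 170). The difference is 20 beats/min, and 20/50 is 40%.

Could six rounds of catheterization and dosing wear the rabbits down enough to produce that difference? It would require the endothelin-1 sessions to fall systematically later or earlier than the vehicle sessions. The Latin square spreads each treatment across the sequence, so any drift is shared and mainly adds scatter. The seventh rabbit leaves a slight imbalance, but even a 20 beats/min drift in that animal's response would shift the group mean by only about 3 beats/min. Ear catheters placed under local anaesthetic are a minor procedure, with 2–3 days for recovery. Each response is also measured from its own session's baseline, and those average 200 in both conditions. Cumulative wear does not explain the gap.

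For the analysis, I'll calculate the vehicle versus endothelin-1 difference within each rabbit, using the same time point after clonidine, and take the confidence interval from those seven paired values.

The figure to give is that intracisternal endothelin-1 at 50 ng/kg reduced the bradycardia from intravenous clonidine by 20 beats/min, from 50 to 30, which is a 40% attenuation.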